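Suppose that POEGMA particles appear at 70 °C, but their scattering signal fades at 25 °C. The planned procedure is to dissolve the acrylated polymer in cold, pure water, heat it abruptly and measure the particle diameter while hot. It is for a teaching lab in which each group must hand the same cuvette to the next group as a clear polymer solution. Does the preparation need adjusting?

**Diagnosis:** The sample is behaving as required. Dissolution is a fault when permanent nanogels are wanted. For example, lightly acrylated POEGMA with oligo(lactic acid) side chains still redissolves after heating in water with dithiol and triethylamine, and the remedy there is dropwise addition from THF to hot water. Here, each group needs to start with dissolved chains, so lasting particles would spoil the exercise.

**Action:** Continue heating abruptly in salt-free water. Take the diameter at 70 °C, cool the cuvette until it clears and pass it on.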